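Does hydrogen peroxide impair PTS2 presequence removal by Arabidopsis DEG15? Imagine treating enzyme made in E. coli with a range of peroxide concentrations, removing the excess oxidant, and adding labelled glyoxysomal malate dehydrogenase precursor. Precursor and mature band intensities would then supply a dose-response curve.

Ordinarily one plots mature/(mature + precursor), but this ratio does not identify the activity responsible. Every cut at that site contributes, and an unrelated protease reportedly makes one, so the curve need not describe specific processing.

Specific processing should extend to other PTS2 substrates. Therefore add thiolase and citrate synthase precursors, with buffer and inactive-enzyme controls. Bacterial DEG15 is said to process neither. However, a product requires both competent enzyme and cleavable substrate, so absence counts only when wild-type cotyledon extract cleaves them and deg15 extract does not.

Titrate peroxide only against enzyme that matures all three.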